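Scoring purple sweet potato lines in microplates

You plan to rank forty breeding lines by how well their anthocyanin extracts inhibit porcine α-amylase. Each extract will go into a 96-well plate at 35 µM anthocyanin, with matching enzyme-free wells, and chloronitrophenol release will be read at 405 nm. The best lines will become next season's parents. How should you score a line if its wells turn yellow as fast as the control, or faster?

Leave that line unranked until its rate has been measured by heat. Black carrot extract gives this kind of plate result despite blank subtraction, yet inhibits in a calorimeter at 100 µM. An optical artifact probably conceals its activity. Sweet potato extracts could share the problem, although some lines may simply lack inhibitors.

1. Confirm the plate conditions. Verify each extract's anthocyanin concentration and allow an hour of equilibration at assay pH. Do not push the dose above 50 µM, because the pigments absorb at the reading wavelength. These precautions alone will not prevent a missed inhibitor.

2. Test your own extracts, as laboratories have not had uniform results. Read a 0–35 µM chloronitrophenol series with and without each extract at 35 µM, at the same pH. If the slopes differ, divide the absorbance change per minute by the slope in that extract for a provisional rate. This adjustment is not assured to work, and equal slopes do not excuse a line from step 3.

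3. Retest by single-injection isothermal titration calorimetry. This is the step that protects you from culling a useful parent. Fill the cell with about 1 mM substrate at 37 °C, once without extract and once with extract at 100 µM anthocyanin. Add enzyme in one injection to about 5 nM, and record until the power settles back to baseline. An inhibitory extract starts at a lower power and takes longer to finish.

4. Compare on a common footing. Run cyanidin-3-glucoside and your leading plate candidates in the calorimeter too, holding dose, enzyme, substrate and pH constant. Report the outcome as a ranking at 100 µM, since it provides no inhibition constants. Do not favor a line merely for its acylated pigments. Black carrot extract is rich in these, and different laboratories place it on opposite sides of the reference.

Mark lines with unchanged or faster plate rates as pending, and keep them in the nursery until the heat measurements are in.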